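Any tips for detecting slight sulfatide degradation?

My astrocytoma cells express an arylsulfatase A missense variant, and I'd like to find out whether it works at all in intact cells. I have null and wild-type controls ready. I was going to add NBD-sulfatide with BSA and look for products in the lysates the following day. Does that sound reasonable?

**Top answer:** You could miss slight activity that way. Treat sulfatide like DNA, since both are negatively charged. For a 35 mm dish, dissolve 5 nmol of your probe in 1.5 µL methanol, mix in 1.5 µL FuGENE HD, and add it to the culture. Expect roughly three to four times BSA's delivery, but verify that in your line, as the evidence is slim.

Allow 6 hours at 37 °C, wash, and leave in fresh medium for 18 hours. Analyze that medium by C18 extraction and TLC, because cells export most fluorescent products.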